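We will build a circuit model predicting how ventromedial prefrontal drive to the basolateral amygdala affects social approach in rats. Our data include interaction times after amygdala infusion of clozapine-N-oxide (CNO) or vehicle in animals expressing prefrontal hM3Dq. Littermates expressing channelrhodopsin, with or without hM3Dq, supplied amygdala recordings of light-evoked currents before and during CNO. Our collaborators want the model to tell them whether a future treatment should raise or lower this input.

We will derive the drug's synaptic effect from the recordings before fitting behavior. Terminal hM3Dq can weaken this connection by around a third, so assuming a gain could reverse our treatment recommendation. Evidence is scant and conflicting, making our own measurement essential.

For each cell, we will divide mean current during the last five CNO minutes by its five-minute baseline, then compare groups two-sided. The hM3Dq ratio will scale the modeled connection, with values below one representing suppression. Recommendations will remain provisional because slices may not predict effects in living animals.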